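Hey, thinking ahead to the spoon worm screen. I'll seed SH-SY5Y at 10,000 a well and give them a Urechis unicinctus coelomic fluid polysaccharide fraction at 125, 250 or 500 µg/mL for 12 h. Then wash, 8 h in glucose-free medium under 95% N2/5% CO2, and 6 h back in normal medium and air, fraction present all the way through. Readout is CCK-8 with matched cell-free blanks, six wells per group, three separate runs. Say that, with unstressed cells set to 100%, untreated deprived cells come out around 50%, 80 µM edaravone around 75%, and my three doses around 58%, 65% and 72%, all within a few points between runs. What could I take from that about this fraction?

With doses this high, I'd first ask whether the fraction harms the cells and hides some of its own benefit. To distort your reading, that would have to be substantial, and you'd expect the response to flatten or turn down at the top. Yours climbs steadily through 500 µg/mL. Any mild toxicity would make you underestimate protection, so it can't explain the gain.

CCK-8 also reports total reducing activity, so extra growth or metabolism could resemble survival. Your matched blanks cover direct dye reduction. Growth alone would need to give about 44% more signal at the top dose, a lot for slowly dividing SH-SY5Y over 26 hours, eight of them without glucose or oxygen. Fraction-only unstressed wells would size any smaller contribution.

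The other thought is that you're adding carbohydrate during glucose starvation. Complete conversion of the top dose would give roughly 3 mM sugar, which could matter, but these cells can't readily use intact extracellular polysaccharide. It would take considerable free glucose or a digestible glucan plus enzymes to release it, which is unlikely with a dialysed fraction in serum-free deprivation medium.

So you could take those numbers as reproducible, concentration-dependent protection against oxygen and glucose deprivation with reoxygenation, as measured by CCK-8. The three doses recover about 16%, 30% and 44% of the lost signal, against 50% for edaravone. That's a hit worth following up with LDH release or live/dead counts. It wouldn't establish equal potency to edaravone, a mechanism, or benefit when given only after injury, since the fraction was present throughout.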